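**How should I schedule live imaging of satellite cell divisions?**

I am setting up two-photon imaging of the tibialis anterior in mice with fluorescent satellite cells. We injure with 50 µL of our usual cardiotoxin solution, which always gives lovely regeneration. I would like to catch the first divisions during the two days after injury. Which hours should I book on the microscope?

**Best answer:** Drop to 10 µL before choosing your hours. Cardiotoxin behaves like barium chloride here: a large injection kills far more satellite cells and makes the remainder divide later. You would be filming sparse fields and timing a lag that your dose created. Your lovely regeneration cannot reveal this, because the difference fades within days.

The delay has not been pinned down in hours, so you cannot just shift your booking. Pilot the smaller volume at 18 and 48 hours, compare cell density with uninjured muscle, and schedule from that. Expect substantial loss even so.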